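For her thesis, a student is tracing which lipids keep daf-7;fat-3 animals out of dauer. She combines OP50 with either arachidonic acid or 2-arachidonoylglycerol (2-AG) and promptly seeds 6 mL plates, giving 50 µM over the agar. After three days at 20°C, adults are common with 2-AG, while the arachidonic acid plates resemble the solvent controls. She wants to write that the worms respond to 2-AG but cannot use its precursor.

**Does her observation justify that sentence?**

It does not. Free arachidonic acid added to food at seeding can be ineffective where methyl arachidonate reduces dauer formation. Her two treatments may simply differ in how well they reach the worm, although that mechanism is unproven.

**What should she change first?**

She should supply the precursor as its methyl ester. Each plate needs 3 µL of a 100 mM ethanol stock, stirred into the OP50 immediately before seeding. She should keep cholesterol at 13 µM, add 80–100 eggs, and count dauers after 72 hours at 20°C. Parallel ethanol, free acid and 2-AG plates will show whether form matters in her hands, which is useful because the evidence is confined to few conditions. Switching to the sodium salt probably would not help.

**If the ester rescues, is arachidonate itself the signal?**

That does not follow, because feeding the ester also replenishes 2-AG and anandamide. She can measure these in washed worms by LC-MS/MS and use noladin ether, a non-hydrolysable analogue, to ask whether 2-AG acts without releasing arachidonate.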